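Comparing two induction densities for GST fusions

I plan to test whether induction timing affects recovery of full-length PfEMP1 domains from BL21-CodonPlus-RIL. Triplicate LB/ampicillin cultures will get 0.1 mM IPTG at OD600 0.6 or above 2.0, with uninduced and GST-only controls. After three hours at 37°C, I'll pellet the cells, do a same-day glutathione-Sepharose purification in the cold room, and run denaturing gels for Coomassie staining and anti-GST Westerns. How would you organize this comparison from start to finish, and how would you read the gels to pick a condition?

Let's imagine we picked the wrong density, although the uninduced lanes were clean and GST alone looked perfect. One step those controls can't see is cleavage after lysis, because compact GST resists proteases that might cut a PfEMP1 domain. Cleavage and incomplete synthesis both leave short GST-positive bands. To reverse our ranking, though, cleavage would have to be extensive and unequal between conditions. BL21 is deficient in Lon and OmpT, and we're purifying cold on the same day, so that is unlikely. Cells boiled directly in SDS buffer will show whether the fragments were already there, although not how they arose.

We could also be fooled by biomass, since late cultures contain more cells and could saturate the resin. That difference could easily be twofold, but we remove it by processing equal cell masses with excess beads.

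So we start three independent cultures per construct, split each into early and late arms, and induce at 0.6 or at one fixed density above 2.0, with matching controls. After three hours, we record the final density and save the boiled whole-cell sample. We lyse equal masses identically with protease inhibitors, keep soluble, pellet and flow-through samples, and elute in equal volumes. Matching fractions go side by side on the gels.

We then look for an induction-dependent band at the domain's mass plus about 26 kDa. The Western identifies that band and its GST-bearing fragments, while Coomassie is better for quantity because transfer varies with size. Full-length protein in the pellet indicates insolubility, and protein in the flow-through indicates poor capture. For each domain, we choose the density that consistently gives more full-length protein in the eluate, calculated per cell mass and per culture volume, and favour the higher full-length fraction when yields are close. The planned comparison should support that choice well.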